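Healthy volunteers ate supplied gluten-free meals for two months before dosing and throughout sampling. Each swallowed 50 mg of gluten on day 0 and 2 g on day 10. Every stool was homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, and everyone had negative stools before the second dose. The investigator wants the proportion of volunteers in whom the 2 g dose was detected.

A stool collected after the second dose could contain peptides from either dose. Let p be the probability of detecting the new dose and c the probability that the old one produces a positive during the same period. A volunteer stays negative only if neither happens. Assuming independence, the observed positive fraction q satisfies 1 − q = (1 − p)(1 − c), so p = (q − c)/(1 − c).

The size of c depends on what came first. After grams of gluten, peptides can reappear a week or more later, even following several negative days, so negative stools would not justify setting c to zero.

Here the first dose was only 50 mg. Its excretion window is roughly 0.5–3 days, and although that estimate rests on limited evidence, ten days leaves a wide margin. The volunteers' normal diet ended months earlier. Thus c is effectively zero, and the formula reduces to p = q.

Credit the later positives to the 2 g dose as usual. Divide the number of volunteers with a positive by the number sampled, and report a binomial confidence interval.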